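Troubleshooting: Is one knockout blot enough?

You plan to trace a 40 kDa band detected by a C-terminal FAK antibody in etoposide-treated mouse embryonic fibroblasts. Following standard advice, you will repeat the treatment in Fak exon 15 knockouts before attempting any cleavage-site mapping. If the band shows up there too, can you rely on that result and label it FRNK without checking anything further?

Most people would first try a caspase inhibitor, but a surviving band could still come from another protease. Your knockout is the stronger test. It removes FAK and spares the internal transcription unit, so you can trust that a band appearing there is no FAK fragment. In these fibroblasts, expect it to be FRNK, newly made from its own transcript. The knockout alone does not identify it, though. Abandon site mapping, run RT-PCR for FRNK's unique noncoding exon, and apply the label once deleting the Frnk-specific noncoding region eliminates the band.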